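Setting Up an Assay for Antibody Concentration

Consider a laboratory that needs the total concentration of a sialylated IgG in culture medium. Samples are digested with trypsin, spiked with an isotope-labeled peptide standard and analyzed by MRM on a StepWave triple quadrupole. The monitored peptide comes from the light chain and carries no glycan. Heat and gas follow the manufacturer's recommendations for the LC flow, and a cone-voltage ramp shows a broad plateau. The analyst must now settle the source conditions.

A plateau like this can mislead when glycopeptides are measured, because desolvation heat, gas flow and, to a lesser degree, capillary voltage may strip sialic acid regardless of the cone setting. Those three then need joint tuning against measured fragmentation. This peptide, however, has no sugar to lose, and damage to glycopeptides elsewhere in the digest does not alter its count. Conventional tuning is appropriate. Keep the recommended heat and gas, choose a cone voltage in the middle of the plateau, and read concentrations from a calibration curve of analyte-to-standard area ratios.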